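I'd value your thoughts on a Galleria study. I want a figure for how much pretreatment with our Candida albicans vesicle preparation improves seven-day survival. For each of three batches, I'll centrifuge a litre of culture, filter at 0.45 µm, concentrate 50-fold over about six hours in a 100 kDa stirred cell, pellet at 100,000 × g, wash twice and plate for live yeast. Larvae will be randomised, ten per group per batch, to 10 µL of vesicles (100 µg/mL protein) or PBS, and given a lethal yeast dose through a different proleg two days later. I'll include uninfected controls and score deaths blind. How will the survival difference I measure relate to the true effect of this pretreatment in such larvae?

Let me start with what differs between the arms. Both get two injections on the same schedule, so wounding and handling are shared. Randomisation takes care of larval quality, blinding protects the scoring, and the uninfected controls will reveal background deaths. Filtering and plating deal with carried-over live yeast.

I do wonder about the isolation, since filtration can lose larger vesicles, and six hours of concentration followed by pelleting could aggregate or damage others. Would that bias your figure? It could if you were estimating what native vesicles do during infection. But you are asking what this preparation does, and whatever comes out of the procedure is exactly the treatment you inject, at 1 µg of protein per larva. Any selection or alteration is already part of the effect you want to measure, and three batches will give you some sense of how consistent it is.

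That leaves ordinary sampling error. With 30 larvae per arm, the 95% interval on the survival difference will be roughly 15 to 25 percentage points either way, depending on the survival rates, and wider if the batches disagree. I would compare the arms within each batch, then combine those differences and report the interval.

So your measured difference should be an essentially unbiased estimate of how much this pretreatment improves seven-day survival over PBS at that dose, timing and challenge, with chance as likely to put it high as low.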